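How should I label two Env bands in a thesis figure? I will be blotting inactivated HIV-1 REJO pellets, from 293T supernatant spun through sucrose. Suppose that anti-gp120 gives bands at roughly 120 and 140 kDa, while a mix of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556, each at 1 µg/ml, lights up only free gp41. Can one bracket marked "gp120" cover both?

Most people would start with that mix and draw the bracket. But with REJO from 293T cells, the answer changes with the antibody: 2F5, which binds the membrane-proximal external region of gp41, weakly stains the upper band that your mix misses. Run a duplicate blot with 2F5 at 2 µg/ml, and expect free gp41, a faint upper band and a blank lower one. How much of the upper band is precursor remains unsettled. Drop the shared bracket, and say in the legend that the upper band probably contains uncleaved gp160.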